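On a quick reading, I would take agreement among different trios of species as confirmation of weak gene flow. But support can disappear with all species included, possibly because of blended parental sequences or badly estimated population sizes.

Vesicle fusion assays have a similar trap. Replicates agree, yet exchanging the fluorescent probes between the two vesicle populations can turn a strong signal weak, for reasons still unproven. The mechanisms differ, but each reassurance comes from inside one arrangement.

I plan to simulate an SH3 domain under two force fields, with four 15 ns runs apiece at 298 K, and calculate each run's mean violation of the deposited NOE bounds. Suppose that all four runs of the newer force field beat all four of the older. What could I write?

My runs also sit inside one arrangement. The domain is my small species set, and the NOE list my one labelling scheme. A clean sweep could tempt me to announce a superiority that another protein or observable would overturn.

First I must pool each set of four and recalculate violations, because the experiment measures an ensemble. Next I'll see whether the biggest cluster on one residue, such as a misassigned aromatic ring, and drop each replicate in turn. If the advantage holds, I can write that this ensemble fits these restraints better. To rank the force fields, I need dozens of proteins, several metrics including J-couplings and hydrogen bonds, and a mixed-effects model with protein random.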